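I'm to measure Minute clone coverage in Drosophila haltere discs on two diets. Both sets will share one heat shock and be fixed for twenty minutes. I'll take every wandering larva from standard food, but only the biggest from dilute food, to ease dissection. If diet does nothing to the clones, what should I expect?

My two groups are admitted by different rules. Whenever that favours one kind of individual, its peculiarities get credited to the treatment. Replication origins can look stronger after a deletion merely because the measured site now lies nearer the signal's peak.

Big larvae tend to be female, so my dilute-food sample will lean female. If halteres behave like wings, I'll see higher coverage and mistake it for rescue. That is only a suspicion.

In the wing pouch, Minute cells cover substantially less area in males, with no detectable sex difference in border apoptosis. The gap survives autosomal FLP and is missing from neutral clones. I'll therefore sex every larva, check haltere coverage in brothers and sisters from one vial, compare diets within each sex, and score border death separately.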